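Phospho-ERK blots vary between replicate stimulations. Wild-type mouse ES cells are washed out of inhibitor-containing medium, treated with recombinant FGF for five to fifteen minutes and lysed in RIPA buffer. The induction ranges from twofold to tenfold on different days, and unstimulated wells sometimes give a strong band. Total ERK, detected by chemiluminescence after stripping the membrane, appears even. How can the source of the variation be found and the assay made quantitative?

The likeliest source is the washout, because a variable baseline makes fold induction swing widely. MEK inhibition relieves negative feedback, so removing the inhibitor causes a phospho-ERK rebound, helped by autocrine FGF4. Medium changes and LIF also activate ERK.

Run an unstimulated time course at 0, 15, 30, 60, 120 and 240 minutes after washout, and load one lysate in duplicate. Changes over time implicate rebound, while disagreement between duplicates implicates blotting. Choose a stable interval and fix the cell density and wash number. If the baseline never settles, culture without MEK inhibitor overnight or use Fgf4-null cells.

Next, standardise stimulation and lysis. Spike FGF from single-use aliquots into the existing medium, for example 25 ng/ml FGF4 with 1 µg/ml heparin, and give controls vehicle. Stagger wells so that each gets exactly ten minutes. Lyse on ice with fresh phosphatase inhibitors, or directly in hot SDS buffer.

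Even total ERK bands may simply be saturated, and stripping removes protein unevenly. Detect phospho-ERK and total ERK together with two-colour fluorescence, or use parallel gels, and confirm linearity with a dilution series. Include a MEK-inhibited control and the same stimulated reference lysate on every gel. Report phospho-ERK over total ERK relative to that reference across at least three independent days, which avoids dividing by a faint baseline.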